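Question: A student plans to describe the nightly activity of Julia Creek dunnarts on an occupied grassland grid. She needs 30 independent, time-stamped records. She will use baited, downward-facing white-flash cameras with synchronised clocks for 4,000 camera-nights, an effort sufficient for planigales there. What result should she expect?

Model answer: Her expected yield comes from a different group. Such forecasts retain the source's baseline, and run high when the new group responds less. In marble-burying tests, expectations from ordinary mice similarly fail for mothers with pups, which bury almost nothing.

Here planigales set the baseline, so she risks too few records, and might mistake that for dunnart scarcity.

These cameras can record other small mammals well while detecting this species about a tenth as often per night as box traps. At roughly one event per 2,000 camera-nights, she should expect about two records. Findings differ elsewhere, so she should first alternate both methods on her grid and calculate each one's dunnart rate. If cameras do poorly, she should consider box traps checked at intervals overnight, and infer neither inactivity nor scarcity from missing photographs.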